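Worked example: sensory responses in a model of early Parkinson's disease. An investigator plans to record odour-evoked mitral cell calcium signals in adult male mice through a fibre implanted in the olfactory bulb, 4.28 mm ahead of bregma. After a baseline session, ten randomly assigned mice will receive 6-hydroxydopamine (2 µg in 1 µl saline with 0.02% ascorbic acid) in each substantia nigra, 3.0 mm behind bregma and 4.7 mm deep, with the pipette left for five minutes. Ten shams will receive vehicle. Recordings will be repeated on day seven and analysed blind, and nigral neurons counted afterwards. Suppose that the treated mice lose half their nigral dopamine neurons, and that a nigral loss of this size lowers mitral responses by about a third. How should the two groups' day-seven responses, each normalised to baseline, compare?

I'll begin with what the fibre collects, which is fluorescence from a calcium indicator in the mitral cells beneath it. Odour-driven activity raises that signal, so I want to know whether anything besides nigral loss would change it differently in the two groups.

Could the toxin injure the bulb directly? The bulb has its own dopamine neurons, which regulate incoming odour signals. However, the injections are more than 7 mm behind the recording site, a microlitre spreads roughly a millimetre or so, and 6-hydroxydopamine oxidises quickly in tissue. The five-minute wait also limits backflow. A damaging concentration at the bulb is implausible.

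I also notice that no desipramine is mentioned, and this toxin can enter noradrenergic axons, some of which pass through the midbrain towards the bulb. To change the prediction, that injury would need to rival the effect of losing half the nigral neurons. The main bundle from the locus coeruleus runs well dorsal to this small, deep injection, so I would expect a minor contribution at most.

Finally, blood absorption, healing around the implant and changing indicator expression can alter the signal without altering firing. Expressing responses as fractional fluorescence changes removes much of the slow drift, and the shams share the implant, surgery and interval. If the lesion had no effect on mitral cells, I would see both groups at about the same fraction of baseline, even if that fraction were not exactly one. These effects are unlikely to create or conceal a gap of a third.

I therefore expect the treated mice's normalised day-seven responses to be about two-thirds of the shams'. With stable recordings, that means roughly 0.67 against 1.0, and any shared drift should move both values while leaving their ratio about the same.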